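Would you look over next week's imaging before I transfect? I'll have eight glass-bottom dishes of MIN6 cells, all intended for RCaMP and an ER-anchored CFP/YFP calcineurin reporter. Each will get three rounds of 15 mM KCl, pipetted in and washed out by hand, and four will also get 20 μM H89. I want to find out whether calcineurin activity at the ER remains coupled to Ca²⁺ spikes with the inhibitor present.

Change the transfection for half of your dishes. At that dose, H89 eliminates the RCaMP response to KCl in MIN6 cells, although spikes continue and the ER reporter rises stepwise. Your present design would make calcineurin appear to have come uncoupled from Ca²⁺.

Keep four dishes as planned. Transfect the other four with RCaMP and the high-affinity indicator YC-Nano50, which takes the reporter's place because both need the CFP/YFP channels. Assign two dishes of each kind to H89.

Use the same three rounds and the same timing everywhere. Put H89 on before round one, and remember to pipette it back after every wash. Add a mock round with buffer alone to measure the disturbance from pipetting.

In the untreated indicator dishes, check that RCaMP and YC-Nano50 both answer each round. In the treated ones, count YC-Nano50 increases that arrive with KCl, subside on washout and exceed the mock round. When those appear without an RCaMP response, show them beside the calcineurin steps and state that spikes of unspecified size persist in parallel cells.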